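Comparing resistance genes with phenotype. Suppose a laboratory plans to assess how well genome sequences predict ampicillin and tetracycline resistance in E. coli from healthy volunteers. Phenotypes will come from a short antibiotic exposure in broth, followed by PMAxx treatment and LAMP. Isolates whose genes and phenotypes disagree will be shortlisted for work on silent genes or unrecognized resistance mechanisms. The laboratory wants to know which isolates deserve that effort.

A single staining recipe can create the very mismatches being sought. When Gram-negative enhancer follows ampicillin, resistant cells read as susceptible, suggesting a silent gene. When it is omitted after tetracycline, susceptible cells read as resistant, suggesting an unknown mechanism.

The phenotypes must therefore be generated under separate conditions. After 30 minutes at 37°C, cells in 16 µg/mL ampicillin receive 25 µM PMAxx alone, whereas cells in 8 µg/mL tetracycline receive the dye with 1× enhancer. Both spend 10 minutes in darkness and 10 minutes under light on ice before extraction.

Every run also needs a resistant and a susceptible strain treated with each antibiotic. The usual live, heat-killed and no-template controls remain, but cannot detect errors that arise only after drug exposure.

Correct staining still yields presumptive phenotypes. Around one call in eight can differ from earlier broth microdilution, although isolate changes and reference errors may account for some differences. An isolate should join the shortlist only after fresh microdilution confirms its disagreement with the genome.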